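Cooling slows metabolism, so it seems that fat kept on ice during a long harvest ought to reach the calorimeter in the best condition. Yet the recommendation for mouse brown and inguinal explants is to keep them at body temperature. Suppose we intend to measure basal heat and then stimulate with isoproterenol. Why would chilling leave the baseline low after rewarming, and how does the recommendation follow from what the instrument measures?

The mechanism is unknown; cold might disrupt signaling and substrate supply, or injure cells directly. The consequence is clear, though. A calorimeter reads f × B, where B is fresh basal output and f is the fraction surviving storage. Six iced hours push f below one in both depots, and to about one half for brown fat in BIOPS buffer. Brown fat's stimulated output, S, remains strong, so the fold change S/(f × B) rises misleadingly. Warm holding keeps f near one. Therefore, hold explants in DMEM at 37 °C and load within six hours.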